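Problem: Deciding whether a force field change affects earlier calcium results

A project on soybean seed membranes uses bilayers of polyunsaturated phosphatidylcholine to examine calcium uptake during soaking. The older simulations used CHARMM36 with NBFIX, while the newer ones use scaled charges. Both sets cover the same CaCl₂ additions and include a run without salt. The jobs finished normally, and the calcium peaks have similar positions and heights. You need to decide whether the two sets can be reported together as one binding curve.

**Why the peaks cannot decide this.** Headgroups and water overlap, so a peak contains both lipid-attached and fully hydrated calcium. The added repulsion in NBFIX reduces attachment without necessarily changing depth. On phosphatidylcholine, the older set probably has much less bound calcium.

**What to do.** Keep the sets separate and recalculate binding from contacts.

1. Make an index group of all phosphate and ester carbonyl oxygens.
2. For each force field, find where the calcium–oxygen radial distribution function reaches its first minimum, normally about 0.325 nm. Counts should be insensitive to slight shifts in this threshold.
3. Flag every ion whose nearest group member, allowing for periodicity, is inside the threshold. Sum flagged ions rather than ion–oxygen pairs.
4. Divide the frame-averaged sum by the lipids in both leaflets.
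5. Multiply the calcium-to-water ratio in the slab most remote from the membrane by 55.5 M to obtain the bulk concentration.
6. Plot the result of step 4 against step 5 for each run, alongside an experimental isotherm if one is available. Do not pool sets that trace different curves.

**If the curves disagree.** Evaluate S = ⟨3cos²θ − 1⟩/2 for the α and β headgroup C–H bonds, taking θ from the bilayer normal. The shift on adding salt reflects bound charge. A shift smaller than NMR shows at that bulk concentration indicates real underbinding, as is typical of NBFIX on phosphatidylcholine.

**If the count barely moves.** Follow individual ions and look for repeated arrivals and departures. Check that the intended parameters were loaded, since calcium with neither correction can remain attached for over a microsecond.

**If the membrane includes phosphatidylserine.** Add carboxylate oxygens at step 1 and do not rely on its order parameters. Either model may bind more, so compare counts and lifetimes directly.

**If you need total accumulation.** Use profiles or a surface excess, which include water-separated ions.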